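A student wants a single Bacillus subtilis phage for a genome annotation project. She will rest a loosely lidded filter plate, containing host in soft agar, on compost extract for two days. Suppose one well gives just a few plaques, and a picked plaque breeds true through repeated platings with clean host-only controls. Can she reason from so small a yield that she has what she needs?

Start with how plaques arise. Let N be the number of infectious particles entering a well, G their net multiplication, and f the fraction of the final population that is recovered, plated and forms plaques. The expected count is C = N × G × f.

A cover can alter the product G × f. For lambda on E. coli overnight at 37 °C, soft-agar wells yield phage under adhesive PCR film and none under a loose lid. For Bacillus, that is a risk to check when negatives or titres matter.

It follows that a count of zero does not establish N = 0, which is why one seals by default and repeats lidded negatives under film. Likewise, a small count does not establish a small N.

A confirmed positive works differently. If N were zero, no value of G or f could produce phage. Her plaque propagates, so she has a phage, however the lid affected the yield. Her project requires neither an abundance nor an interpretation of the blank wells.

She should accept the isolate, grow a stock and extract its DNA without repeating the enrichment.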